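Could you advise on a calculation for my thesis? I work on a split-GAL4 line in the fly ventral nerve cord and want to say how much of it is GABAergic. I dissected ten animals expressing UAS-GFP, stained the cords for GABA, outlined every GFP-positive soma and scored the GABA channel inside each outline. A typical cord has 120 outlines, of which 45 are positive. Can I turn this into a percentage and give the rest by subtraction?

Yes, you can do both. These calculations become unsafe when the numerator comes from a separate genotype, such as a FLP intersection with its own stop-cassette reporter. That genotype can label neurons absent from the counted parent pattern. You scored GABA inside GFP outlines in the same cord, so every cell in your numerator is already in your denominator.

For each animal, divide the GABA-positive outlines by all outlines to get the fraction. Subtract the positive outlines from the total to get the remainder. Your typical cord gives 45/120, or about 38%, with 75 cells left over.

Then report the mean and standard deviation of those values across the ten animals, along with the genotype and your criterion for calling a soma positive. Plot one point per animal so that readers can see the variation.

Describe the remainder as GFP-positive neurons without detectable GABA, since this stain does not tell you which transmitter they use. Your existing images answer the question, and you need no further crosses.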